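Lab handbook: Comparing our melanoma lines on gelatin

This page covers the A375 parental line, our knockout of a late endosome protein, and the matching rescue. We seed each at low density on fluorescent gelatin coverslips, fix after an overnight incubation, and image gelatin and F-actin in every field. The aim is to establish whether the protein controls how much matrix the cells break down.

Cells can degrade gelatin at a distance by releasing protease on vesicles, and this can vary between lines much more than degradation at their undersides. An under-cell score overlooks that change, and a combined score dampens it.

1. Standardise seeding and timing over three or more experiments, because additional cells or hours can add distant spots.
2. Include a coverslip without cells, because only that gives a reliable false-spot level.
3. Build a hole-filled actin mask and sort spots into inside and outside while blinded, so that the sources stay apart and expectations cannot bias you.
4. Record the percentage of cells that degrade and the inside spots per degrading cell, because frequency and intensity can change independently.
5. Record outside spots ÷ (field area − mask area), because the amount of exposed gelatin differs among fields.
6. Follow live cells on this gelatin for 16 hours at 10-minute intervals, because faster cells could leave more footprints. Do not substitute fibronectin, since speed depends on the coating.
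7. Verify protease in vesicles and rescore after depleting it, because matching speeds alone cannot establish secretion.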